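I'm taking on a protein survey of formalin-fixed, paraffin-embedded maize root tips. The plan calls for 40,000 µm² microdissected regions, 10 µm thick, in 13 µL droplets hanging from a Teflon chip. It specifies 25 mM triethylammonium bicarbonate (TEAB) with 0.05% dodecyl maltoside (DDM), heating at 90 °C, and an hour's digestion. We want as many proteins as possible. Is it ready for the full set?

Going through the ingredients, I find one whose usual job the apparatus may already do. A second remedy for the same problem adds little benefit, but it brings all of its own side effects.

Here both the DDM and the small Teflon contact area should limit adsorption. If the detergent is redundant and also interferes, my lists will come out short, and I'll be inclined to blame plant cell walls.

I know that fixed breast tumour in hanging droplets can yield most proteins when DDM is omitted, with even low doses reducing the count. That effect is unexplained, and results differ among labs. I can only suspect it in roots, where detergent might conceivably help extraction.

The full set should wait for one small comparison. My baseline will be 13 µL of plain 25 mM TEAB, set against the written recipe, with five or more matched regions each. I'll include reagent and empty-membrane blanks and search the conditions independently. If plain buffer gives as many proteins or more, with comparable variability, I'll strike DDM from the protocol.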